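It is easy to conclude that calcium has weakened the protein network when a heat-set pea gel crushes more readily. The softness probably owes something to voids, because the thickened mixture traps air that expands on heating. Whenever a test responds to incidental structure, samples that differ in structure can be misjudged.

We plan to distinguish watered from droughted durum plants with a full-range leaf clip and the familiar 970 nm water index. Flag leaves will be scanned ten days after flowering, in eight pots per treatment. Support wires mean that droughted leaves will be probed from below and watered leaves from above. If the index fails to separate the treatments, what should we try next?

The treatments present different structures to the instrument, and changing the formula may leave that influence in the score. Leaf face stands in for the voids, and apparent water for gel strength. An index using 1600 nm is the natural successor, since 970 nm indices perform poorly on these leaves. With this arrangement, however, it would make droughted plants look too wet, suggesting that the drought was mild.

The lower face of a wheat flag leaf reflects more near-infrared and less near 1600 nm, which raises indices contrasting the two. The strong water bands point to the upper face instead, so structure or composition is the probable source. Move the wires, scan both faces, and test each new index for face, treatment and their interaction. Use a 1600 nm index on one face only, or obtain equivalent water thickness from the PROSPECT leaf model, which shows no detectable face bias.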